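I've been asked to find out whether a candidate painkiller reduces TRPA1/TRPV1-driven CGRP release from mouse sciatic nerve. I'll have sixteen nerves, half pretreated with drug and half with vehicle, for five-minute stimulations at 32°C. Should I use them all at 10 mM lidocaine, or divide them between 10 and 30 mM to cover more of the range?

I'm disabling one pathway and measuring only the end product. If anything else can deliver that product, the pathway will seem to matter less than it does. Yeast offers an example: stop mitochondrial division, and mother cells still hold back protein aggregates from their buds, because the mitochondria fuse into nets that collect them.

My equivalent of the nets would be release that bypasses both channels. It does appear at 30 mM, fed partly by internal calcium stores, while wild-type release drops. Even knockouts then look normal, so an effective drug could look useless in half my tissue, leaving only four nerves per group to show otherwise.

All sixteen go to 10 mM, where losing either channel costs over 90% of the response. I'll wash for 30 minutes, then collect five-minute fractions in buffer, buffer, lidocaine and buffer, stimulating each nerve once. I'll subtract the second fraction from the third and compare the groups of eight with a Mann–Whitney test.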